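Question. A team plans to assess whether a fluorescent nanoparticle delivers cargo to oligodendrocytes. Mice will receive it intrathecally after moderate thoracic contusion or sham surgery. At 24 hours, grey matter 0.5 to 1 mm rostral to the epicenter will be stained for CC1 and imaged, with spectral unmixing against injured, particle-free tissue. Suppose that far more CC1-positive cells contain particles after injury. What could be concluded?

Model answer. Autofluorescence from blood and debris is the obvious concern, but unmixing against injured tissue without particles addresses it.

The weaker link is that the recipient cells are named from a single marker in a disturbed tissue. Specificity is inferred from a finite survey, and populations or states omitted from it may also be marked. Their properties are then ascribed to the intended cells. Thus a genetic driver used to delete genes in mouse kidney can pass a check in limb bone yet act in the spine, possibly producing deformities that are misread as renal effects.

Here the marker is CC1, the omitted state is acute injury, and the property is uptake. If neurons take up particles equally in both groups but carry CC1 only after contusion, the supposed result follows with no change in delivery. The team could end up developing a neuronal carrier as an oligodendrocyte treatment.

This alternative is credible because grey matter neurons at that distance can become CC1-positive by 24 hours, in an unknown proportion, although CC1 still identifies oligodendrocytes in sham grey matter and injured white matter. The result would show only uptake by grey matter cells of unresolved identity, possibly neurons. To go further, the team should score white matter separately, add NeuN and SOX10, and recalculate grey matter uptake per animal for neurons and for cells positive for both CC1 and SOX10.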